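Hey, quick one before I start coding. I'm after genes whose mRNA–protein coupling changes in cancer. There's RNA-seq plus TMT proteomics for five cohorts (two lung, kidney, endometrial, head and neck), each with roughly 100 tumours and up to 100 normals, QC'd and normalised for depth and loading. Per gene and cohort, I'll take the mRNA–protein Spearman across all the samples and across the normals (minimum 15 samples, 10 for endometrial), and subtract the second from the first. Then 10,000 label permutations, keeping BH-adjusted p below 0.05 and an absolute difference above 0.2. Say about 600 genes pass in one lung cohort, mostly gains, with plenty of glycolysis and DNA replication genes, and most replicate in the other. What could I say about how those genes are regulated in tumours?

Start with what goes into your first correlation. Because it pools tumours and normals, it reflects both the coupling within each group and the difference between their means. A gene whose mRNA and protein both rise in tumours gives two clouds along a diagonal, producing a strong correlation even with no relationship inside either cloud. Genes that fall at both levels do the same.

That effect is easily big enough. With equal groups, complete separation at both levels and zero correlation within each, the pooled Spearman is about 0.75, against zero in normals. Even a shift of one within-group standard deviation in both gives roughly 0.2, your threshold. Glycolysis and DNA replication genes are commonly upregulated in lung tumours, so mostly gains in those pathways is just what differential expression would produce. Permuting labels won't protect you, because the shuffled normals become a mixture resembling the pool, putting the null difference near zero. The second lung cohort shares the same expression shifts, so it would replicate the artefact too.

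There's also the question of range. Replication genes probably vary little in normal lung, so measurement noise can suppress their correlation there. Wider variation in tumours would raise it without any change in how protein follows mRNA.

So you couldn't conclude that these genes are more tightly coupled, or under altered post-transcriptional control, in tumours. The likeliest reading is that many of the 600 are simply differentially expressed at both levels, with any real coupling changes mixed in. Code it as tumour-only minus normal-only Spearman, standardising or ranking within each group before permuting, and respecting patient pairing. Then fit protein against mRNA, tissue type and their interaction, and check each group's spread relative to noise. Genes whose slopes differ, with adequate range in both groups, are your candidates for altered regulation.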